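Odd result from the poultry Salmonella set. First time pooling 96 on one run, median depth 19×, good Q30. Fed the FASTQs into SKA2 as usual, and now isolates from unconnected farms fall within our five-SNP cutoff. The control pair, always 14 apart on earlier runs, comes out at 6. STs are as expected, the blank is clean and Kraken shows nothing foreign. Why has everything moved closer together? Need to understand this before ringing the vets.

The likeliest cause is low depth making SKA2 miss SNPs, so don't report these farm links yet. By default it needs to see a split k-mer five times after quality filtering. K-mer coverage is lower than read depth, and half your samples are below 19×, so many real k-mers get discarded. A SNP only counts when both isolates retain it, so distances shrink while STs and Kraken look fine. Your control pair has lost over half its SNPs, which fits this depth, so pairs 10 to 12 apart could easily pass your cutoff.

1. Check the per-sample counts with `ska nk`. Salmonella should give roughly 4.5 to 5 million split k-mers. Counts that fall with depth, plus more mismatches for the control pair, point to dropout. To confirm, downsample the controls' earlier reads to their current depths and see whether 14 falls to about 6.

2. Run `ska cov` at your usual k on a few samples, including the thinnest, to find the count where real k-mers start to outnumber errors. Rebuild from the reads with that cutoff, probably `--min-count 3`, or 2 for the thinnest samples if their histograms support it. Lower thresholds admit more errors, so check that the controls return to about 14 without k-mer totals ballooning. They may still fall a SNP or two short.

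3. If you count SNPs from `ska align` or use `--min-freq`, rerun the control pair alone. If the distance recovers, poor samples are removing sites for everyone, so exclude them.

4. Verify every apparent cross-farm link by mapping to a close reference of the same ST. Check how much of the genome is callable in both isolates, because Snippy's default minimum depth of 10 will also lose sites here. Look for mixed alleles too, since Salmonella cross-contamination can hide SNPs and pass Kraken.

If the controls don't recover, or a link stays near the cutoff, resequence those libraries to about 50×. In future, pooling around 36 to 48 on that kit should give you 40 to 50×.

If the vets need a call today, tell them the STs stand, but relatedness between farms is awaiting reanalysis.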